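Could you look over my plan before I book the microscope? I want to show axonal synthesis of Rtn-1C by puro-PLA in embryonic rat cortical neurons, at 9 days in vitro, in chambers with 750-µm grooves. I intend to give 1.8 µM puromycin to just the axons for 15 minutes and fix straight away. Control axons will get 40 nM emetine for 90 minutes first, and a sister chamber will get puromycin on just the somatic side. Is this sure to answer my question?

Yes, this design works in your system. Somatic puromycin produces axonal Rtn-1C puncta within 15 minutes despite those long grooves, so bathing both sides would leave their origin unresolved. Axonal puromycin, however, leaves cell bodies virtually unlabelled. The cause of that one-way crossover is unproven, but your design holds whether labelled peptides or free puromycin move. Expect the sister chamber's axons to fall above background and below directly labelled axons. Go ahead, image both compartments in every chamber, and report local synthesis when your axon-only signal beats the emetine control with virtually empty cell bodies.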